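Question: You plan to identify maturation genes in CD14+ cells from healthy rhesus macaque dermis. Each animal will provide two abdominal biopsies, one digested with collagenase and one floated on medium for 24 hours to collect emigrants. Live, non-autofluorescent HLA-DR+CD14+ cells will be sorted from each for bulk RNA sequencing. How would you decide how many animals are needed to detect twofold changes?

Model answer: A power calculation assumes that both arms sample the same population, but here one arm requires cells to collect themselves. If the proportions of unlike members differ between groups, that difference appears as an effect, and replication only makes it more convincing.

In fly wing discs, slow-growing Minute cells cover more tissue in females, for unknown reasons. A sample that happens to be rich in females can therefore resemble a rescue.

The hidden division here would be cell type. In healthy human dermis, CD14+CD1c− macrophages can remain in place while CD14+CD1c+ dendritic cells emigrate. If macrophages supply half the digest's RNA, an unchanged dendritic-specific gene appears to double in every animal, meeting our threshold without any maturation.

Human findings vary between laboratories, and in macaques this is only a suspicion, so I would run a pilot before fixing numbers. Using a validated cross-reactive CD1c antibody, I would stain the fresh digest, the emigrants and a digest of the spent biopsy. Retention should leave CD1c− cells in the tissue and few in the medium. If so, I would sort CD14+CD1c+ cells from both arms, including dim positives, and calculate animal numbers from the variance of those paired differences.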